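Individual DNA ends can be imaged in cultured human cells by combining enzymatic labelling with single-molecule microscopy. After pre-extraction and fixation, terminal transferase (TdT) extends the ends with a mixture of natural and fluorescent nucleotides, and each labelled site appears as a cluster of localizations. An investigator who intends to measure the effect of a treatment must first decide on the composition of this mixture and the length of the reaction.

The proper measure of a labelling reaction is its response to damage:

Response = clusters per damaged nucleus − clusters per untreated nucleus.

Total yield is a weaker guide. With bulky dye nucleotides, it is reported to fall when reactions are shortened or natural dNTPs increased, yet the identity of the vanished signals remains open. Maximizing yield thus risks maximizing background.

A practical, though not demonstrably optimal, reaction contains 94 µL buffer and 4 µL TdT from the Click-iT TUNEL kit, 50 µM AF568-5-dUTP and 10 µM dNTPs in all. It runs for 12 hours at 37 °C under humid conditions, and it registers real breaks in one or more human cancer lines.

Before adopting it, measure its response beside those of a one-hour reaction and a reaction with 100 µM dNTPs. Apply common thresholds, and include an enzyme-free control for both times. Because treatments may also create nicks, claims about double-strand breaks call for a Ku co-stain.

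Choose the most responsive reaction whose enzyme-free count is low, favouring the shorter among equals, and state findings as changes from untreated cells.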